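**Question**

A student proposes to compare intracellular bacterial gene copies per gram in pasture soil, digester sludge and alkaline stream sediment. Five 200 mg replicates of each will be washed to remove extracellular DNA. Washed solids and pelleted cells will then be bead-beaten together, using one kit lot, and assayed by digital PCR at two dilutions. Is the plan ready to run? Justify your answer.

**Model answer**

The plan lyses cells in the presence of three different materials and assumes that equal treatment gives equal recovery. Retained solids have opposing effects. They contribute cells that washing missed, but they may also adsorb liberated DNA or obstruct lysis. These explanations are unproven, and the balance has to be measured for each material.

Returning solids can improve recovery from soil and sludge while reducing it to below 1% in alkaline, organic-poor sediment. The stream could therefore rank last partly because of the extraction. Replicates would share this bias, and dilution tests for inhibition cannot reveal DNA that never reached the eluate.

The plan needs a pilot, particularly because the sediment evidence is limited and laboratories disagree. The student should spike replicates of each matrix with about 10^7 each of distinguishable gram-positive and gram-negative cells, wait 15 minutes, and separate cells from solids. With buffers unchanged, the cell pellet, the solids and the combination should each be extracted. Percent recovery is 100 × copies per µL of eluate × elution volume ÷ copies added.

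Native 16S yields and profiles should also be compared, as added cells probably wash off more readily than residents. Wherever the combination recovers less than the pellet alone, the solids should be omitted or extracted separately.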